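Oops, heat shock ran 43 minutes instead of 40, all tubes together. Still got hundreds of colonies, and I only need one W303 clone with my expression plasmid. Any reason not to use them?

No, go ahead and use them. Three extra minutes at 42°C is well within the normal range for a lithium acetate transformation. At most it changes the yield slightly, and hundreds of colonies is far more than you need.

Pick three or four well separated, average sized colonies and streak them for singles on the same selective medium, which takes two or three days at 30°C. You only need one, but spares cost little and expression can vary between transformants, especially with a 2 micron plasmid. Pass over unusually tiny colonies, which may be petites. If you plan to induce with galactose, a patch on a glycerol plate is a handy check, since petites won't grow there and often induce poorly. Pink or red colour is normal if your W303 carries ade2, and extra adenine will reduce it.

Run a small expression test on two or three, keep them under selection, and freeze a good one in 15% glycerol at minus 80°C.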